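A missing band on a gut tissue immunoblot seems to mean that curli, a bacterial fibre, is absent. Yet the single formic acid treatment that separates cultured fibres into subunits can leave these stuck in the gel well, possibly because debris shields them. Three rounds can reveal the band.

Likewise, a dissolved radical that boosts magnetic resonance signals can do nothing for fungal walls that are merely soaked in it, probably because it cannot approach their tightly packed polymers. Grinding helps. In both cases, a target that is present seems to be screened from the reagent.

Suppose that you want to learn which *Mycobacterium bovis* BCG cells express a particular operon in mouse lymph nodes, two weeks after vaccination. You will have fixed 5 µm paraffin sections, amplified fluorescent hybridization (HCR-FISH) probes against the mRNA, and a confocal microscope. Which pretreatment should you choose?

Your target is also enclosed, and an enclosure that excludes the reagent makes its contents read low.

| Case | Reagent | Suspected barrier | False reading |
|---|---|---|---|
| Curli | Formic acid | Debris | No fibres |
| Fungus | Radical | Packed wall | Useless radical |
| BCG | Probe | Capsule and mycolic acids | Silent operon |

In *M. tuberculosis*, ordinary heat, protease and lysozyme can reveal abundant rRNA while probably missing much single-operon mRNA. For BCG this is an untested suspicion, and results are mixed between laboratories. Grinding would erase positions, and repeating lysozyme would leave the outer coats standing, so pilot an outside-in sequence under RNase inhibition.

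- Digest the capsule with amylase and pullulanase for an hour.
- Apply 1% SDS, proteinase K and achromopeptidase in turn, then 0.2 M HCl for 2.5 minutes.
- Release mycolic acids with recombinant TDM hydrolase (1 mg/mL) and lysin B (1.5 mg/mL) for two hours.
- Give lysozyme an hour, and only then heat to 95°C for 15 minutes.

Probe a known expressed mRNA, with a conventionally treated section alongside. If access was limiting, more bacilli should light up.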